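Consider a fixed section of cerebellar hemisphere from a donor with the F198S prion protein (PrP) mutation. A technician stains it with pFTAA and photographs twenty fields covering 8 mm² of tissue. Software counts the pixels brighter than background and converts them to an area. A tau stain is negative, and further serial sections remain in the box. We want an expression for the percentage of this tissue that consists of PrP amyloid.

Pixels brighten wherever dye binds. Let C be true core area, R surrounding rim area and T tissue area. If the dye detects fractions c and r of these compartments, then, ignoring background:

Apparent load = 100 × (cC + rR) / T.

This reliably equals the desired 100 × C / T only when c is near one and rR is negligible. A negative tau stain establishes neither condition. In F198S cerebellum, c for pFTAA can approach zero while rims, probably amyloid-β (Aβ), fluoresce. The expression becomes 100 × rR / T. Because C has dropped out, the result may be high or low, and no correction factor recovers it.

We must therefore obtain C independently. Stain neighbouring sections with thioflavin S, without formic acid, and with mid-region PrP and Aβ antibodies. Retain thioflavin-positive, PrP-positive cores, since PrP positivity alone includes diffuse deposits. Remove Aβ rims, which thioflavin also binds. With C in mm², the load is 100 × C / 8.

Support for this model is qualitative, so check pFTAA against these cores, with known positive tissue stained alongside.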